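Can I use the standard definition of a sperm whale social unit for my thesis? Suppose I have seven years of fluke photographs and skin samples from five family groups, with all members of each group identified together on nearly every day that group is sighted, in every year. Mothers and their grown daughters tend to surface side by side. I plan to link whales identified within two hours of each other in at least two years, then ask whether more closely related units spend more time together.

Yes, the standard definition is adequate for your whales.

The rule needs a second look when whales that it links are often seen apart. It never counts time apart, and its links never lapse, so it can join two gradually merging units years before they become nearly inseparable. It can also put two matrilines that are often sighted separately under one label. Both patterns are known from one Eastern Caribbean population, and they call for keeping earlier labels and examining association year by year.

Your description rules that out, because each group's members are identified together on nearly every sighting day in every year. There is no early period of separation to conceal, and no subset regularly goes missing from the day's photographs. Mothers and daughters surfacing side by side doesn't change this. Whales can have favourite neighbours at the surface while the whole unit keeps company throughout the day.

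Apply the two-hour, two-year rule, keep the units it gives you, and run your comparison of relatedness and association between units as planned.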